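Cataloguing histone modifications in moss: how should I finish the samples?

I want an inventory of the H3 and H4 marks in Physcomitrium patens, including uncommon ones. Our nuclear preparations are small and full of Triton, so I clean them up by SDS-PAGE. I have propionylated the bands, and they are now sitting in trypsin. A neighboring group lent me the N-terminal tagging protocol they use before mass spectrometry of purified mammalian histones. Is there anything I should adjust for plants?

The adjustment you need comes from digesting in a gel. Standard phenyl isocyanate (PIC) tagging uses a 1% stock for 60 minutes and leaves part of a gel extract unreacted. An uncommon mark then appears as two weaker signals and may never enter your inventory.

**Use 3 µl of freshly made 5% (v/v) PIC in acetonitrile per 10 µl of buffered peptides, for 90 minutes at 37 °C.** Dispense it in a fume hood. Simply prolonging the 1% reaction is not an established fix.

To get that 10 µl, extract with 50% acetonitrile followed by neat acetonitrile, both free of formic acid. Reduce the volume below 3 µl, top up to 9 µl with water, and reach pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate. After tagging, add 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

Only one laboratory's optimization backs this recipe, so try both versions on spare moss bands. Search with variable N-terminal PIC (+119.0371 Da) and use tagged area over tagged plus untagged area as a relative score.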